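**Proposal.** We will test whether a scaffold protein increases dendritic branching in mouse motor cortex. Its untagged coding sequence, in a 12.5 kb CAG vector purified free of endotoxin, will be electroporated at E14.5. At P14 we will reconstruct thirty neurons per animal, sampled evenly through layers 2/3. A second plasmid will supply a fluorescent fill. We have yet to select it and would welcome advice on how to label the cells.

**Review.** The fill will be your only evidence that a neuron was treated, yet it makes its own journey into the tissue. A tracer vouches for its companion only over the distance that both cover, and in a crowded medium a smaller molecule generally covers more.

Most convenient fill plasmids are less than half the length of your vector. In such pairs, the long plasmid is concentrated in later-born neurons near the pia, while the short one extends into an earlier-born, deeper population. Arguments from copy number and dilution get this the wrong way round. The likely reason is that short, supercoiled DNA moves farther into the progenitor zone. Your even sampling would take in deep cells without the scaffold construct, weakening any effect and perhaps suggesting that only upper neurons respond.

Please specify a fill plasmid of about 12.5 kb, and make the control vector that long too. You would want differing mobilities only if the aim were to label successive cohorts. Inspect every preparation uncut on a gel and handle stocks cold, since relaxed DNA may also lag, although the evidence for length is stronger. Limit total DNA to about 4 µg/µL. Finally, include a pilot pairing the fill with an equally long reporter of another colour, which should show co-expression down to the lower edge of the labelled band.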